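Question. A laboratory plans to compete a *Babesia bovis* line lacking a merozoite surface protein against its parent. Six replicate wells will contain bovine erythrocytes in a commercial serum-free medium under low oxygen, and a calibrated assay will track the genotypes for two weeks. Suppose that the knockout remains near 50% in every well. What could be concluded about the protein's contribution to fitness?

Model answer. The six wells repeat a single environment. They establish precision, but relative fitness can change with growth conditions, and a defect that is hidden in one well will be hidden in all its replicates.

The result would therefore show only that the deletion costs little in this serum-free formulation. Calling the protein unimportant could understate its role and end work on it prematurely.

There is a specific reason to question the medium. In *Plasmodium falciparum*, another red-cell parasite, the cost of deleting the invasion ligand EBA-140 can rise from barely detectable in the serum substitute AlbuMAX to around ninefold higher in human serum. The effect is unexplained, and justifies a check in *Babesia* without predicting its outcome.

The laboratory should run serum-free and bovine-serum cultures concurrently, with a common base, one erythrocyte donor and fixed supplement lots. Each line should grow separately in each medium for at least two cycles before equal mixing. The knockout's log odds should then be regressed on time, with a test of the time-by-medium interaction and a separate cost reported for each medium.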